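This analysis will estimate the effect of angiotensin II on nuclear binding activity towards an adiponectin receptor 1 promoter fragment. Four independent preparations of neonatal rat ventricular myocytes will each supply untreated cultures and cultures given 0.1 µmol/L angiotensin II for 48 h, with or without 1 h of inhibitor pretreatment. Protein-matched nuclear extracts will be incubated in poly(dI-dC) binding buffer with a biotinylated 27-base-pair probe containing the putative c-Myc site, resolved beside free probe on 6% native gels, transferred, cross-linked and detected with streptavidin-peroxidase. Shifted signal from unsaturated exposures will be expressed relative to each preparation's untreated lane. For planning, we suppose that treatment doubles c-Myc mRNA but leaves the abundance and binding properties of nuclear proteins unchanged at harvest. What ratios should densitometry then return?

A gel shift reports the amount and affinity of probe-binding protein in the extract. Doubling c-Myc mRNA cannot raise that signal if nuclear proteins, including c-Myc and its partner Max, are unchanged at harvest.

The comparison does assume that equal protein means equal nuclear material. Angiotensin II makes myocytes hypertrophy, so treated extracts could carry more cytoplasmic protein, diluting the binding activity in a way that normalisation would not cancel. As a rough illustration, if contamination made up 20% of the control extract and rose by 30%, the ratio would fall only to about 0.94. A substantial change would need much dirtier extracts.

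Streptavidin can also detect endogenous biotinylated enzymes carried over from the myocytes' abundant mitochondria. To matter, these would have to migrate with your complex, contribute much of its signal and change with treatment. That combination is unlikely, and an extract lane without probe would reveal such bands.

Densitometry should therefore return about 1.0 for angiotensin II, with or without inhibitor, against an untreated value of 1 by definition. Expect ordinary scatter between preparations, with no twofold rise and nothing for the inhibitor to reverse.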